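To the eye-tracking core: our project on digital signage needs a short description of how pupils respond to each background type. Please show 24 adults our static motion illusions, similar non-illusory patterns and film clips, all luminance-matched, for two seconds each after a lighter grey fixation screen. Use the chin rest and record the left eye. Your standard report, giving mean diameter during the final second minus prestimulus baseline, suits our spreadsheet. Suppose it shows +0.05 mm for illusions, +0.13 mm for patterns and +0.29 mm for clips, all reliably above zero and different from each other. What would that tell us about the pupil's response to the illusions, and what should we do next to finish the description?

Start with what happens when the screen changes. Every stimulus is darker than the fixation screen, so the pupil should widen whatever the picture contains. A value above zero therefore cannot show that illusory motion causes dilation. The comparison between backgrounds is fairer, because all share that step in brightness. Recording one eye is fine, since healthy pupils move together, and the chin rest keeps camera distance steady. Gaze shifts can distort apparent diameter, especially with films, but are less likely to separate two similar static patterns.

Now consider what the average leaves out. The appearance of a detailed pattern can briefly constrict the pupil even when no extra light arrives. That constriction is often deepest at around one second, just as our averaging window opens, and recovery is slower. Here it would be superimposed on the gradual widening caused by the darker screen.

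Imagine a pupil averaging 0.10 mm below baseline for the first half of the window and 0.20 mm above it for the second. The report would say +0.05 mm, exactly as it would for a pupil that widened slightly and stayed there. Those responses need quite different descriptions. Statistical reliability cannot distinguish them, and more volunteers would only sharpen the same ambiguous number. Fortunately, the tracker already records the samples we need.

We can confidently say that final-second diameter averages slightly above baseline for illusions, and below the other backgrounds. We cannot yet call the response a small dilation, because an earlier constriction is a real, though unproven, possibility. Plot the existing recordings from baseline through both seconds for each background, with confidence bands, and describe the direction, size and timing of each phase.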